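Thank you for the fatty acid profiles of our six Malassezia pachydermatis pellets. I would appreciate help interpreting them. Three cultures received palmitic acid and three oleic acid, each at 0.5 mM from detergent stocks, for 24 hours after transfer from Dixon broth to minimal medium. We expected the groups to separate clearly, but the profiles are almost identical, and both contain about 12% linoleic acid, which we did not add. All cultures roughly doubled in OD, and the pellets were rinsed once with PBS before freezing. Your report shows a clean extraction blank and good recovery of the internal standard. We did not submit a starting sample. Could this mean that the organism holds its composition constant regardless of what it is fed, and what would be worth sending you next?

These profiles cannot yet show that composition is constant. My best bet is that lipid from the Dixon broth dominates both groups. After one doubling, about half the biomass is still starting material, and stored lipid could have supported that growth with little uptake. One PBS rinse also leaves lipid stuck to the cells.

The linoleic acid could come from the bile and other Dixon ingredients, although the yeast may also make it from oleic acid. Check your detergent too, because Tweens supply fatty acids that can swamp a 0.5 mM supplement, and this species may not grow on fatty acids in Brij-58. If you used either, switch to 1% Tergitol NP-40 (not Nonidet P-40), which allows growth on both acids without feeding the cells itself. The blank and recovery argue against an extraction problem.

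Next time, starve the cells for three days in minimal medium without lipid or detergent. Then grow them through two passages in each test medium, aiming for at least five doublings in total. Harvest at the same growth phase, wash twice with 0.1% Tergitol in PBS and twice with PBS, and freeze in fresh tubes at −80°C.

Please send triplicate starting and final pellets, a detergent-only culture, and samples of the Dixon broth, uninoculated media and stocks. For a cheaper first check, send the media and one Dixon culture split between the two washing methods. Linoleate that falls with washing points to surface carryover.

If growth stalls on passage, use a short feed with carbon-13 labelled fatty acids to measure incorporation directly.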